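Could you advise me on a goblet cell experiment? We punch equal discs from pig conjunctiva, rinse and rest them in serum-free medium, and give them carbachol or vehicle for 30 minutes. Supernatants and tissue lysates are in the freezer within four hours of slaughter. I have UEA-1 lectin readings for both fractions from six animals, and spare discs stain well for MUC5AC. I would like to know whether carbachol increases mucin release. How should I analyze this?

Your lectin readings are suitable, and a standard paired comparison will do. Staining and secretion become misleading when cells have spent days or weeks in culture and are claimed to be still synthesizing mucin, since both can persist after the transcript has gone. Your tissue was only hours old, and discharge of the mucin it made in the animal is the very thing you want to measure. You have no need for a transcript time course.

Subtract the blanks, confirm that readings lie within the standard curve, and correct for dilution and volume to obtain the amount in each fraction. For every disc, calculate percent release as 100 × supernatant amount ÷ (supernatant amount + lysate amount). This allows for discs starting with different mucin loads.

Average replicate discs within each animal and treatment. Then compare carbachol with vehicle across the six pairs, and report the mean difference with its confidence interval. Describe the signal as UEA-1-reactive material, since the lectin recognizes more than MUC5AC. A consistent rise supports stimulated release.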